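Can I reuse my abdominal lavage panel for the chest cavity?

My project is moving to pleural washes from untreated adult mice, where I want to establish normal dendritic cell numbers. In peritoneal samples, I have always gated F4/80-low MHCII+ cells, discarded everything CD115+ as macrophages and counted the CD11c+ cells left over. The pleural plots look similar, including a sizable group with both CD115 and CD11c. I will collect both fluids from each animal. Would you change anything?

Yes, I would change the CD115 exclusion, even for your peritoneal samples. In the resting peritoneum, it throws away apparent dendritic cells that share the CD115+ CD11c+ gate with monocyte-derived macrophages. Switching to CD64 will not rescue them, and CD206 offers only partial separation.

Keep both fluids chilled during surface staining, then fix and permeabilize for RELMα, with a fluorescence-minus-one control for each fluid. In the peritoneum, double-positive cells containing RELMα count as macrophages. Those lacking it join your CD115− CD11c+ dendritic cells, apart from any Ly6C+ events, which probably derive from monocytes. Work this out animal by animal, because the recovered cells represent your previous undercount.

For the pleura, treat the same division as provisional. Its support is slim even in the peritoneum, and similar plots do not prove shared ancestry. Check that pleural monocytes and CD115− dendritic cells lack RELMα, and ideally test whether the positive fraction needs CCR2 and the negative fraction needs Flt3L. Until then, report pleural dendritic cells as a range, from excluding all double-positives to including them all.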